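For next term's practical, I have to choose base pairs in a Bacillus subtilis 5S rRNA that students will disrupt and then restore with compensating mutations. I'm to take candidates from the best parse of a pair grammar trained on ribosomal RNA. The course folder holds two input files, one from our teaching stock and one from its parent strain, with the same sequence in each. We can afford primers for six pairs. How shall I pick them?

The exercise only makes sense if the chosen bases really pair, so what I care about is positive predictive value: correct pairs divided by predicted pairs. That is exactly what these inputs would damage. Folding a 5S rRNA against an identical sequence makes this grammar overcall, lowering that fraction by some 10 percentage points compared with folding it alone. It still finds about as many real pairs, so seeing familiar stems in the drawing would give me false comfort. Students could spend weeks trying to restore a pair that never existed.

Before ordering anything, I need another bacterium's 5S rRNA at about 55–80% identity to ours. With that partner, I can expect both the recovery of real pairs and the reliability of predicted ones to beat single-sequence folding by around 20 points. If I were confined to the course folder, I would fold one file by itself.

Bacterial 5S sequences are easy to obtain, so I'll fetch a suitable homolog, run the joint fold, and choose six pairs from the stems predicted for our sequence.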